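To make a Hydra grow extra heads, biologists remove its head and foot and hold a body wound open. Wnt genes, which help specify a head, soon switch on. Yet they also switch on in the AEP strain, which grows no extra heads, possibly because its body inhibits them more strongly. Only counting heads and tentacles reveals the difference.

Whenever success needs more than a marker records, the marker can be present in the failures too. Consider a job from another field.

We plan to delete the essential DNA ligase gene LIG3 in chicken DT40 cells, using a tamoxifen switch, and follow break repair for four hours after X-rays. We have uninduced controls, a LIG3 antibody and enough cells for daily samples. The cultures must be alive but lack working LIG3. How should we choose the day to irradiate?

The antibody is the tempting guide, but a western blot records recognition, and sealing DNA demands more. Like Wnt expression without a head, a band could appear without ligation, persuading us to wait too long.

In these cells, activity can collapse by days 2 to 3 while the band persists, and cell death begins around day 4. Nobody knows why the band stays, and laboratories' results differ, so check the timing yourself.

Make whole-cell extracts daily through day 5, adding day 3.5, and score apoptosis alongside. Incubate 0.5 to 2 µg with 50 ng of linear, sticky-ended plasmid for an hour at 25°C in buffer containing ATP and magnesium, then measure joining on a gel. This mainly reports LIG3, although LIG1 and LIG4 support repair in living cells. Irradiate once joining bottoms out and before apoptosis rises, typically on days 3 and 3.5, even if the band remains.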